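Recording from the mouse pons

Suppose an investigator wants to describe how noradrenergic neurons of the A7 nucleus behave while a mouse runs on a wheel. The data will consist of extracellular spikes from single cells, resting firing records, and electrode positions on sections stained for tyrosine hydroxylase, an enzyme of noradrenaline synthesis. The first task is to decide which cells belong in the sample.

The customary choice is to keep wide spikes with a notch after the peak, but in rat A7 the notch rule misses most candidates and widths overlap between classes. Putative noradrenergic spikes there stand out by a trough that is late for the length of their first phase. Whether mice share this pattern is unsettled. If they do, the customary sample would be both depleted and mixed.

To check, filter all spikes alike, average by cell, and turn the peak upward. Time the post-peak baseline crossing (D2) and the following trough (D3) from the same onset. Ordinary spikes should give D3/D2 near 1.5; otherwise, review the landmarks and filter. On histograms of D3 and D3/D2, mark cells that sit among stained neurons and fire regularly at about 1 Hz while awake.

If the ratio isolates them better, try cutting at its gap, blind to running responses, instead of importing the rat value of about 1.7. Keep D3 if it does as well, and use histology and firing if neither works. Because other neurons can have long spikes, admit only cells located among stained neurons, and call them putative.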